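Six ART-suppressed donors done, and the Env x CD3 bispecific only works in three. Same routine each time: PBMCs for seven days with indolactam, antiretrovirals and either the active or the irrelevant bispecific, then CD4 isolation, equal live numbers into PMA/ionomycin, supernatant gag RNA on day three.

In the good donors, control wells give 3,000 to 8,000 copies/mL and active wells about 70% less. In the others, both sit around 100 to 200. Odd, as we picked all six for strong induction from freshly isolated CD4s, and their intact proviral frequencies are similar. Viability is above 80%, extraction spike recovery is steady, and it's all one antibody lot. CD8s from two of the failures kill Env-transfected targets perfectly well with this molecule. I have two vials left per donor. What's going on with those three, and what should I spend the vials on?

Those three haven't really tested the bispecific, because their controls are probably too low to show a reduction. Indolactam alone can lower restimulated RNA in some donors, and both your arms contain it. It may have downregulated PKC and blunted their PMA response, or cleared the inducible cells through viral toxicity or their own effectors. Alternatively, inducibility faded in culture.

Spend one vial each comparing vehicle, continuous indolactam and an overnight pulse with washout. On day seven, restimulate CD4s with PMA/ionomycin or anti-CD3/CD28, checking TNF induction and saving pellets for intact DNA. Include the good donors.

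Poor TNF induction or rescue by CD3/CD28 suggests desensitisation. Normal activation with little virus suggests clearance, which intact DNA may miss. Low vehicle output implicates the culture, so shorten it.

Save the second vial for active versus irrelevant bispecific under whichever conditions restore controls to the thousands, alongside vehicle and, if cells allow, indolactam alone. Report all six, together and grouped by indolactam's own effect, treating nulls as inconclusive where it lowered RNA.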